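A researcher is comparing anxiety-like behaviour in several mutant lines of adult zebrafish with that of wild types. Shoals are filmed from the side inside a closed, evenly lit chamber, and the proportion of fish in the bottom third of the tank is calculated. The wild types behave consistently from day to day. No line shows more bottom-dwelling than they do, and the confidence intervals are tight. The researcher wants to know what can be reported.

**Question 1. Do these data show that the lines behave normally?**

No. A chamber provides shelter as well as quiet, and a mutant that stays on the bottom when exposed can lose that behaviour completely inside one. Wild types may act alike in both settings, so their consistency validates neither. Tight intervals describe only the condition tested. Scoring the bottom alone can also miss mutants that gather at the surface when enclosed.

**Question 2. How should the experiment be run?**

Every line must be tested both exposed and enclosed, alongside wild types, with the same tank and water depth. For exposure, stand the transparent tank uncovered on a mid-room table with a wide view. Ceiling light of about 400 lux and a light panel 40 cm behind the tank are suitable. For enclosure, surround and cover it with black panels and light it steadily from above, matching brightness where possible.

Set shoal numbers from pilot variance, and use fresh shoals or counterbalance the order. Let each shoal of ten settle for five minutes, then film for ten. Average its occupancy of the top, middle and bottom thirds. With shoals as replicates, estimate D = mutant mean − wild-type mean in each setting, and test the interaction, D(exposed) − D(enclosed).

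**Question 3. What would justify a conclusion?**

A negative requires intervals excluding a meaningful effect in both settings, with the conditions named. Check results with a single-fish novel tank test and by watching home tanks in exposed and covered positions. Confirm hits with an independent allele, and rule out weakness by testing swimming endurance.

Surface-dwelling should not be called low anxiety, since its meaning is unknown. Support for this approach comes from one gene family in one laboratory, and lighting or background could contribute, so an interaction demonstrates dependence on the setting without proving that shelter caused it.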